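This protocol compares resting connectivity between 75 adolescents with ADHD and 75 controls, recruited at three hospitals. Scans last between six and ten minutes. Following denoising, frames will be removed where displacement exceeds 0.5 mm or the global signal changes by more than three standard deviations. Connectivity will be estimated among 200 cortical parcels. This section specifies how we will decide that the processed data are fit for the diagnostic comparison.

Acceptance will require passing on three variables: retained-frame mean displacement, scrubbed-frame count and retained proportion. The first is insufficient alone, because a restless adolescent can have ordinary motion in the surviving frames while connectivity still reflects heavy data loss. At each hospital, we will correlate every connection with each variable across participants and permute the variable to generate a null. Observed and null densities must overlap by more than the conventional 95%. Any failure will trigger a review of denoising and exclusions, followed by all three checks again, before diagnoses are compared.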